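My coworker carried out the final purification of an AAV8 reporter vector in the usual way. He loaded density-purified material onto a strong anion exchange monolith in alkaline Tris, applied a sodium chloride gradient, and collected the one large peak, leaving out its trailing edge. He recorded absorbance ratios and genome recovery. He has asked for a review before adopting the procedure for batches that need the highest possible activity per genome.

The most important correction is to add magnesium, which controls this separation's selectivity. Some full capsids expose the negatively charged VP1-unique region (VP1u) and appear less active. They accompany normal capsids through CsCl and largely overlap them on a magnesium-free column, so cutting the trailing edge leaves many behind. At 10 mM MgCl₂, they form their own peak. The familiar 2 mM has not been verified for AAV8.

He should revise the procedure as follows.

1. Prepare buffer A from 20 mM Tris-HCl at pH 9.0, 10 mM MgCl₂, 1% sucrose, and 0.001% poloxamer 188. Buffer B is the same plus 1 M NaCl.
2. Keep load conductivity low by diluting the vector in A made without magnesium. Use complete A for equilibration and washing.
3. Apply a linear gradient to about 250 mM NaCl, then strip. Any empty capsids should emerge first, followed by the main full peak and the late peak.
4. If resolution is poor, or he changes column or serotype, scout 2, 5, and 10 mM magnesium at small scale.
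5. Pool the main peak by elution position. The late peak can contain both empty and full particles, making A260/A280 alone unreliable.
6. Neutralize without delay, because days in alkali shift normal capsids later.
7. Reinject the fractions to verify unchanged elution conductivities.
8. Test intact particles with a VP1u antibody, using capsids held at 60°C for 15 minutes as a positive control. Late elution does not establish deamidation, which is only slightly raised in these particles.
9. Measure transduction at several matched genome doses.

Assuming additive activity, potency improves by 1/[1 − f(1 − r)], where f is the late fraction of genomes and r is its relative potency. He should expect roughly 1.2-fold at best. Evidence for the potency deficit is slim, and either exposure or deamidation could cause it, so his own assay should decide whether the lost yield is worthwhile.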